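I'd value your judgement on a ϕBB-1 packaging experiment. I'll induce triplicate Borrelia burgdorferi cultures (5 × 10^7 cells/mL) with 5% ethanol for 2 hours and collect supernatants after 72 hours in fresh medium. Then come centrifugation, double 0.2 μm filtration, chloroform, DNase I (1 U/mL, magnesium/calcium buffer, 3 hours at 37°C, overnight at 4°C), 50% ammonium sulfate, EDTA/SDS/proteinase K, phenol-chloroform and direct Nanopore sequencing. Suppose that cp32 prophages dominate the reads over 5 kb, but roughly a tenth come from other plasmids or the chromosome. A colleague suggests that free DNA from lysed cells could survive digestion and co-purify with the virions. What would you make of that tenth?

Your colleague's concern is reasonable, since induction will lyse cells, and neither filtration nor ammonium sulfate reliably separates free DNA from virions. The distinction rests on packaged DNA being protected while everything else is exposed. Membrane vesicles could break that assumption, but your chloroform step comes before the DNase and should open them.

How much would have to escape? Surviving DNA would need to supply a tenth of your long reads, in stretches exceeding 5 kb. Although 1 U/mL is a modest dose, the enzyme has both cations, three hours at 37°C and further time overnight. It need not digest to completion, because roughly one break every kilobase would remove nearly all 5 kb molecules. Short remnants are plausible, but that much long DNA is unlikely. With no amplification, traces won't be multiplied either.

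The other unequal comparison is in mapping. Some other plasmids share sequence with cp32, notably lp56 in B31, which carries an integrated copy. That could inflate particular plasmid counts, so use uniquely assigned reads. It would not explain long alignments to unique chromosomal sequence.

I would read that tenth as mostly DNA packaged in capsids, consistent with ϕBB-1 sometimes taking up host DNA while strongly preferring cp32. Lengths reaching towards the roughly 30 kb headful would reinforce this, and long foreign DNA spiked in before digestion would directly confirm clearance. The result supports a capacity for generalised transduction, although demonstrating transfer requires recipient cells, and a tenth of reads need not mean a tenth of particles.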